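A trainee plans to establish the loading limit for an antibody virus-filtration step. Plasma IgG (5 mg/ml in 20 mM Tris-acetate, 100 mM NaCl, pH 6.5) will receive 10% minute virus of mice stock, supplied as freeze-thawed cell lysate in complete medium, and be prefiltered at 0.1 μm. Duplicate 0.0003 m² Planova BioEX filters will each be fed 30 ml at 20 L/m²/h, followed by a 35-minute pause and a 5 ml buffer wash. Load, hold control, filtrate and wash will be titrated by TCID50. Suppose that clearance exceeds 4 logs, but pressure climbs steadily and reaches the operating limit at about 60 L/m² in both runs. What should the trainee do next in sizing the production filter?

The filters stopped at about 18 ml of the planned 30 ml, but a tenth of that feed was crude lysate. Its DNA, medium proteins and fine debris can pass a 0.1 μm prefilter and plug pores of roughly 20 nm. Production feed contains none of this spike, so 60 L/m² may well understate capacity, although IgG aggregates could also contribute.

The trainee should postpone sizing and run unspiked IgG alongside a virus-free lysate spike under identical conditions. If only the lysate feed plugs, repeat the clearance study with purified, high-titre virus at roughly 0.1 to 1%, including the pause and wash. Size from unspiked capacity with a margin, staying within the loading at which clearance is demonstrated.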